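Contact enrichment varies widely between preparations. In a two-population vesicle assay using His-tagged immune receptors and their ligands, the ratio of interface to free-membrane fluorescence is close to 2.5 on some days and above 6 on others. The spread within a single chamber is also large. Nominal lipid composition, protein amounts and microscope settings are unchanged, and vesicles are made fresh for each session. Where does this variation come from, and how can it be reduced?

My best bet is that protein density on the vesicles varies, with membrane tension adding to the scatter. Identical recipes guarantee neither.

1. Loading depends on vesicle yield and nickel lipid content, which vary between preparations and individual vesicles. Enrichment rises with partner density and can fall when the labeled protein is in excess. Use fresh lipid premix aliquots, normalize the lipid amount by fluorescence, and coat for a fixed time with excess protein before washing.
2. Tension controls contact size, and slack vesicles spread the available protein over larger interfaces. Measure osmolarities each session, including the sucrose after electroformation, and keep a consistent outside excess of about 5 to 10 mOsm. Seal chambers against evaporation.
3. Contacts differ in age, and His-tagged proteins can detach or swap vesicles. Image at a fixed time, such as 30 minutes after mixing, and use His10 tags.
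4. Dim rims make ratios sensitive to background. Subtract local background and image at the equator.
5. You may be pooling different kinds of contact. Refolded, dye-labeled class I peptide-MHC and PD-L1 can bind themselves across vesicles and enrich without a receptor. Image each population alone in every preparation, looking for contacts brighter than the two free rims summed. Label the populations differently, and score only single contacts between verified receptor and ligand vesicles.

To distinguish these, plot existing enrichment values against each partner's rim intensity, contact size and time. If the days collapse onto one curve, you have found the main variable.

If scatter remains, compare within matched density ranges, normalize to a reference pair run every session, and treat preparations as your replicates, using at least three.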